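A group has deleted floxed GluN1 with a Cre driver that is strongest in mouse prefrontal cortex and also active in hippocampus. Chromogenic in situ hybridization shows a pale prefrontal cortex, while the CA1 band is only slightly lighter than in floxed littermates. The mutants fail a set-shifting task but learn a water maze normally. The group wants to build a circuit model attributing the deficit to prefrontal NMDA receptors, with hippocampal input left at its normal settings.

That model could assign normal receptors to a CA1 in which half the pyramidal neurons have none. To see why, follow how the stain arises.

Cre acts cell by cell. If a fraction p loses both alleles and the others express normally, mean transcript falls to 1 − p of control. Color, however, is a nonlinear function of transcript, and stained cells probably conceal empty neighbors. Darkness therefore cannot be converted back into p. Neither can maze performance, since the remaining cells may suffice.

An individual neuron, by contrast, lacks NMDA currents with probability p, so counting recovers it. Record spontaneous events near −77 mV in magnesium-free solution with 15 µM glycine and GABA blockers. Positive cells retain slow events in 20 µM NBQX that 50 µM D-AP5 abolishes. Negative cells have only fast events, which NBQX eliminates. Essentially all floxed control cells should be positive.

Estimate p as negatives divided by cells tested, across several mice at the behavioral age. If it is substantial, the model must allow a hippocampal contribution.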